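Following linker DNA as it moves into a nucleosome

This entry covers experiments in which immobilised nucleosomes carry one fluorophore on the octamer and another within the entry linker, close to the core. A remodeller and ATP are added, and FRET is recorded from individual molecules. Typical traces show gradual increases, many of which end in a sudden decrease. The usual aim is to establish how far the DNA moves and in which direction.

The linker fluorophore must pass into tightly wrapped DNA, where it may impede the movement being measured. Experience varies between labs, so check each construct.

1. Run matched native-gel sliding reactions on entry-labelled, unlabelled and exit-labelled nucleosomes. Compare product positions and fraction shifted (product intensity/total nucleosome intensity). This matters most, because traces alone cannot show that the label hinders sliding.
2. Image nucleosomes alone and with enzyme under three conditions: no nucleotide, non-hydrolysable analogue and ATP. Binding can yield roughly half the increase and a similar reset frequency, so ascribe only the surplus to hydrolysis.
3. Analyse one octamer labelling class and reject blinking and bleaching, since these also alter FRET.
4. Examine the decreases. Repeated jumps to the starting value favour slippage over onward travel.
5. If sliding is impaired, report inward movement with possibly abortive resets, and measure steps using an exit dye and a long entry linker. Normal sliding with ATP-dependent resets leaves reversal or passage beyond the octamer dye plausible.
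6. If controls are unavailable, state both the label and binding caveats, because neither has been excluded.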